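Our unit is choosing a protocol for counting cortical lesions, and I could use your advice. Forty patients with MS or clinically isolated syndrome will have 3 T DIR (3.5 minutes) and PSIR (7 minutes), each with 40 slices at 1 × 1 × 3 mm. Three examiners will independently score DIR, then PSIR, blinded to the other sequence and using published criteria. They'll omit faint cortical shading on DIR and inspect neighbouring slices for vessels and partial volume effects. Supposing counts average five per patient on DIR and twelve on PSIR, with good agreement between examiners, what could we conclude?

The first thing I'd weigh is whether omitting faint shading handicaps DIR. It could cost you some real lesions, but to explain the whole gap, your examiners would have to discard seven recognisable lesions per patient while accepting only five, or about 280 across the study. That seems unlikely with three people applying published criteria. DIR is noisy and normal cortex varies in brightness, so faint shading often can't be distinguished from artefact, and counting it would add false positives. A lesion that only becomes convincing after you've seen it on PSIR is still one that DIR couldn't deliver in practice. Caution may contribute to the gap, but I wouldn't expect it to erase it.

The other concern is that PSIR's extra findings could include vessels, perivascular spaces or juxtacortical lesions, which examiners might agree on and still get wrong. However, the voxel sizes match, you are checking neighbouring slices, and PSIR shows the grey–white boundary well. Nearly 60% of all PSIR findings would have to be spurious to bring twelve down to five, even assuming every DIR finding was real. Some misclassification is likely, but that much is not.

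You could reasonably conclude that your seven-minute PSIR protocol reveals about 2.4 times as many scorable cortical lesions as your 3.5-minute DIR protocol, with good agreement between examiners, and most likely detects more real lesions. I'd choose PSIR for counting if you can afford the extra 3.5 minutes. The conclusion applies to these protocols as acquired and scored, so it doesn't establish the advantage at equal scan time. Nor does it give absolute sensitivity, since you have no tissue reference and both sequences will miss many subpial lesions.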